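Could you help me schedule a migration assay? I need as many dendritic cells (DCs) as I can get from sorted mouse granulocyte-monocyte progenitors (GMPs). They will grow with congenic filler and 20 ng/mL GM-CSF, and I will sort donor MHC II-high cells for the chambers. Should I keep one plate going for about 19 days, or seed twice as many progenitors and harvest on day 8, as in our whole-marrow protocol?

Take care over the timing rather than the cytokine, which many people would want to raise, since your dose already exceeds the roughly 10 ng/mL above which more reportedly alters yield without altering speed.

Your second option applies a mixed population's timetable to one purified component. Such timetables tend to reflect the fastest members, so slower ones seem unproductive when they are merely unfinished. Diagnostic laboratories misclassify some Campylobacter isolates this way, recording them as unable to make hydrogen sulfide at three days when they would test positive at five.

In marrow, the early DCs come mainly from monocyte-dendritic cell progenitors and peak by about day 7. Your GMPs are the late producers. On day 8 you would have spent twice the progenitors for a thin harvest, and might decide that the culture had failed.

Choose the long culture. GMP-derived DCs peak after the second week, and doubling the input leaves that delay intact, so it seems to be intrinsic. Seed 500–1,000 GMPs with 50,000 filler cells per well, and give a half change of GM-CSF medium every three to four days. Schedule the assay within days 16–21. Pipette off the loose cells gently and sort the donor CD11c+ MHC II-high population, which should be mostly CD32b-positive.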